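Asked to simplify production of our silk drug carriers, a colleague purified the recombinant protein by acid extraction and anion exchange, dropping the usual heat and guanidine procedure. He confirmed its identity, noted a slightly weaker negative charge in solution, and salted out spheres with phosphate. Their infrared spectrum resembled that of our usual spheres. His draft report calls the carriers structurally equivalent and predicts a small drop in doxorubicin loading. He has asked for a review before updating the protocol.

The prediction should come out of the report until loading has been measured, because it may point the wrong way. Without guanidine, acid-purified silk can assemble into larger, porous spheres with around double the negative zeta potential, and doxorubicin loading can rise by half or more. A weaker charge in solution does not exclude this.

The infrared match does not establish equivalence either. Stocks with different beta-sheet contents can reach similar values as spheres, so he should compare the soluble stocks at equal concentration.

The essential addition is a direct test of old and new spheres made in parallel. He should image them, record their zeta potentials in 10 mM NaCl, and soak 1 mg of each overnight in 1 ml of aqueous doxorubicin at 25 µg/ml. The fall in concentration, times volume, over sphere mass gives loading. If net-neutral rhodamine B shows no matching gain, charge probably contributes, though hydrophobic binding may also matter.

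This behavior is not established across silks or batches, so the revised protocol should rest on those measurements.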